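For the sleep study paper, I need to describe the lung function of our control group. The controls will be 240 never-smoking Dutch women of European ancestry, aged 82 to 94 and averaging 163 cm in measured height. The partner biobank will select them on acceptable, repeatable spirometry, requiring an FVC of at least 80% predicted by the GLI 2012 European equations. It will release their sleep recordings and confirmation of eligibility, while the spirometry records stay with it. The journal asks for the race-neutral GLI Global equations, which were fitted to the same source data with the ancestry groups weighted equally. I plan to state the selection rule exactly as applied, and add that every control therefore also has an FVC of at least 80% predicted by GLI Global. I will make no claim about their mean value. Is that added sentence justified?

The sentence is a claim about every individual. Each woman's measured FVC is the same under either reference, so it follows from the selection rule only if GLI Global predicts a volume no larger than the European equation does at her age and height. Measurement quality is covered by the biobank's criteria, and making no claim about the mean avoids the bias introduced by selecting on FVC.

At most adult ages, the comparison runs the way I need. People of European ancestry have larger average volumes for their height than several of the other groups, so weighting the groups equally lowers the prediction and raises a European woman's percentage. But does that hold between 82 and 94?

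GLI Global was refitted, with its own height coefficient and age curve, so it is not the European prediction reduced by a fixed amount. The source data are sparse at these ages, particularly for the non-European groups. There are few very old participants from those groups to pull the curve down, and the ends of two separately fitted curves can converge or cross. A height of 163 cm is unremarkable, but it is only an average, and the gap between the equations will vary with height too. Shared source data cannot guarantee their order for my oldest women.

Even a small reversal would matter. If the Global prediction were 3% higher, a woman at 81% of the European value would fall to about 79%. Among 240 women admitted by a cutoff of 80%, some could easily lie that close. One would make the sentence false, and without the spirometry records I could not find her.

I am unsure whether any control actually falls below the threshold, but sure that eligibility alone does not establish my claim. I will leave the sentence out, state the rule as applied, and ask the biobank to recalculate with GLI Global and report how many reach 80%. That answers the journal without releasing any individual record.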